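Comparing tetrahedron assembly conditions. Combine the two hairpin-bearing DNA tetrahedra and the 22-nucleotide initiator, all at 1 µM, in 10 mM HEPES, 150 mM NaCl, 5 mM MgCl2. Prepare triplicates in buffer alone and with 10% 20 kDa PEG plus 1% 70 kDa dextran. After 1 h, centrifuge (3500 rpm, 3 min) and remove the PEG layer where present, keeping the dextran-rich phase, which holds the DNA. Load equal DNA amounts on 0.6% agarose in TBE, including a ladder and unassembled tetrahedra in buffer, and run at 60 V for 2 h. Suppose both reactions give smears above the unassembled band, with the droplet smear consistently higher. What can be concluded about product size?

Position in agarose reflects size and shape, provided that the sample matrix does not alter migration. Dextran is the main concern, since it accompanies only the droplet samples. It raises viscosity and can complex weakly with borate, so a heavy load could delay entry and cause streaking. However, the DNA is concentrated along with it. At equal DNA loading, each lane receives roughly the dextran in an equivalent volume of the original 1% mixture. Made up to the same loading volume, this is only slightly viscous, and DNA leaves it early in a two-hour run. Severe retardation is therefore unlikely, and most PEG has been removed.

The running buffer also acts on the material, because TBE dilutes the salt and chelates magnesium. This could loosen weak contacts, but both samples receive the same treatment, and base-paired junctions should largely survive. Clusters held together only by crowding should mostly disperse, which favours stable assemblies as the source of the smear.

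Finally, partitioning concentrates the hairpins and could promote some joining without initiator. That would affect the explanation for growth, although the products would still be larger.

The reasonable conclusion is that both conditions produce heterogeneous assemblies and that the droplets yield larger ones on average. The gel does not give exact sizes or tetrahedron counts, because branched structures migrate differently from a linear ladder. Adding matching dextran to a finished buffer reaction just before loading would confirm that the matrix contributes little.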